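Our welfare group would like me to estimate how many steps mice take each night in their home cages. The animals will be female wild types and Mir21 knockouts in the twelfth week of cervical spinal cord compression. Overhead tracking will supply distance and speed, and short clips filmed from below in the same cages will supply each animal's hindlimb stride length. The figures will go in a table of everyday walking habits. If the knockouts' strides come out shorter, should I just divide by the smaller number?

The stride lengths and the distances will come from the same behavior, voluntary walking in the home cage. That is what makes the division valid.

I do remember a trap with these animals. At 12 weeks of neck compression, knockout females have shorter strides than wild types, although they are faster swimmers and hold on longer on a rotating rod. Anyone turning stride length into a verdict on motor ability would need a performance test too. My table gives no such verdict. A mouse that covers a meter in short strides really does take more of them, whether from discomfort, inherited habit or anything else.

I will therefore sort each animal's walking into speed bands, since stride length changes with pace. Within each band I will divide distance by that animal's mean stride length, then add the bands to get cycles per hindlimb per night. Each mouse contributes one nightly average to its genotype's summary.

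So yes, I will divide by the smaller number and fill in the table.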